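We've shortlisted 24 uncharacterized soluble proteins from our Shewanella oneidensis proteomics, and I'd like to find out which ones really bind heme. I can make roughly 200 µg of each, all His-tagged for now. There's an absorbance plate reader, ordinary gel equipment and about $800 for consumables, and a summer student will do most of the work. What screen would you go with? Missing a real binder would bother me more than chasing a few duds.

I'd screen all 24 by hemin absorbance in the plate reader, then run the same mixtures on native gels to catch binders with little spectral shift. Advance anything positive in either.

Desalt into HEPES and NaCl at pH 7.5, since imidazole binds heme. Scan each protein alone first for copurified heme. Then mix 10 µM protein with 5 µM hemin, freshly diluted from a 0.1 M NaOH stock, in duplicate 100 µL wells. That uses 60 µg of a 30 kDa protein. Scan 300 to 700 nm after 30 minutes and overnight, keeping the plate sealed and dark, and look for a shifted or sharpened Soret against hemin alone. Include apomyoglobin or BSA as a positive and a His-tagged nonbinder to show the tag background.

Load about 5 µg per lane without reductant, and stain for heme with TMB and peroxide, then with Coomassie. Basic proteins may not enter the gel, so give those and any ambiguous ones a hemin-agarose pulldown with free hemin competition. This should all fit within $800.

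Leave the tags on for screening, since they mainly add false positives, then confirm hits by titration without the tag. Before discarding negatives, add dithionite to one well and rescan promptly for ferrous binding. Give the other 5 mM fresh DTT and scan hourly for six hours, since some candidates, particularly any from the TANGO2 family, may load slowly and show a clearer Soret with reductant. Treat control wells identically, because both reductants alter heme. Also check the sequences for CXXCH motifs, because Shewanella is rich in c-type cytochromes, which need maturation machinery and could be missed here.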